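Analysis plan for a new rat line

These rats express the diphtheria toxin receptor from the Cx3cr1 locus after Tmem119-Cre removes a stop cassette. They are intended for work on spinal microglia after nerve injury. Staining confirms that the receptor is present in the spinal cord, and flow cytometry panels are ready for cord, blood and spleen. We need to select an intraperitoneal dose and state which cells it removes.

Cell counts after injection reflect receptor expression, toxin access and the time allowed for replacement. An accessible peripheral population can therefore disappear and return while a protected target barely responds. In the equivalent mouse cross, adult lung interstitial macrophages express both drivers and are lost at about one tenth of the dose that reduces microglia. Escalating until the cord responds, then checking blood and spleen, would miss them.

1. We will screen Tmem119 and Cx3cr1 across adult rat organs, staining where expression data are lacking. Lung and other tissues with cells currently expressing both will join the panel.

2. We will test vehicle and a dose series extending at least tenfold below the dose that affects spinal microglia, with toxin-treated receptor-negative controls.

3. We will harvest all tissues together on days 1, 3 and 7 and compare absolute counts, keeping interstitial macrophages separate from the more abundant alveolar cells.

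Mouse doses and timing may not transfer to rats, so this titration will decide. We will call a dose selective only if the sampled peripheral populations remain intact at every harvest.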